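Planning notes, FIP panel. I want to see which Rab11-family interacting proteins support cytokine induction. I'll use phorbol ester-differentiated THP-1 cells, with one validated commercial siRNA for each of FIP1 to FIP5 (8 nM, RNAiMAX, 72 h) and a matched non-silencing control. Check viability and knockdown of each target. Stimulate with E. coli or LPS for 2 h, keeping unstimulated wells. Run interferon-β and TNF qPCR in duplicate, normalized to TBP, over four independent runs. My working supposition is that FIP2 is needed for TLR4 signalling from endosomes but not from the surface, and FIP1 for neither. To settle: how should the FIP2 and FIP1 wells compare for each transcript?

TLR4 signals from two locations. At the plasma membrane it uses TIRAP and MyD88 to activate NF-κB and MAP kinases, which drive most early TNF transcription. From endosomes and phagosomes it uses TRAM and TRIF to activate TBK1 and IRF3, which are needed for interferon-β. At 2 h, interferon-β therefore mainly reports the endosomal route, and TNF mainly reports the surface route.

Each siRNA acts through sequence pairing, so could the FIP2 duplex also lower its relative FIP5 and give me a FIP5 phenotype under the wrong name? It would need enough complementarity to deplete FIP5 substantially, and FIP5 would itself have to support the response. Related proteins need not share a 21-nucleotide target, and a validated duplex at a modest 8 nM makes strong cross-silencing unlikely. The panel also already has a FIP5 knockdown to show what losing FIP5 does, and a FIP5 assay that can be read on the same cDNA. This gives me no reason to change the prediction or the design.

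If my supposition is right, FIP2-silenced wells should show clearly less interferon-β induction than the non-silencing control, with both LPS and E. coli. Some induction will remain because knockdown is incomplete. Their TNF induction should stay near control, perhaps dipping slightly because TRIF helps sustain NF-κB activity. FIP1-silenced wells should match the control for both transcripts with both stimuli, and unstimulated wells should stay low throughout.

I'll average the duplicates, normalize to TBP and compare each knockdown with the stimulated control from the same run, treating the four runs as the replicates. That avoids dividing by a barely detectable resting interferon-β signal.

The expected result is that interferon-β is markedly lower in FIP2 wells than in FIP1 wells, while TNF is about the same in both.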